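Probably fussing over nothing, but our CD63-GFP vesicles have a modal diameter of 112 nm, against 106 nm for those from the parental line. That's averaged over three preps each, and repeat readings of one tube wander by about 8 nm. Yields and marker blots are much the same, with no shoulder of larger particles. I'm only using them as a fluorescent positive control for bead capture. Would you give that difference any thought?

No, I wouldn't. A 6 nm difference is smaller than the 8 nm wander you see on a single tube, and the mode is a fairly noisy summary of a size distribution. With similar yields, similar markers and no shoulder of larger particles, nothing suggests aggregation or a meaningfully altered population. Even a real shift of that size wouldn't matter for a bead capture control, which only needs to bind the beads and give a clear fluorescent signal.

Go ahead and use them. Your parental vesicles at the same particle input make a convenient negative for setting the GFP background, and freezing the GFP prep in single-use aliquots will help keep the control consistent between runs.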